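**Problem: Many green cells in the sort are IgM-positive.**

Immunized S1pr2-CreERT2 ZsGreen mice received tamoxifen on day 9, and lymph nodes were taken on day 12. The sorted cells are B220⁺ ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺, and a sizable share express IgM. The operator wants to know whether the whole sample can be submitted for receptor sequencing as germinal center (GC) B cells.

The CD38⁻ GL7⁺ CD95⁺ phenotype identifies these as current GC cells. Origin becomes uncertain when you sort labeled CD38⁺ GL7⁻ memory, where roughly half may descend from activated cells that bypassed the GC and a division reporter is needed. Your gate already excludes that population, and IgM expression is normal within GCs.

Submit the whole sample as planned, including the IgM⁺ cells. Reports on this driver's labeling differ between laboratories, so use your routine post-sort purity check to confirm that the cells fall inside the GC gate.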